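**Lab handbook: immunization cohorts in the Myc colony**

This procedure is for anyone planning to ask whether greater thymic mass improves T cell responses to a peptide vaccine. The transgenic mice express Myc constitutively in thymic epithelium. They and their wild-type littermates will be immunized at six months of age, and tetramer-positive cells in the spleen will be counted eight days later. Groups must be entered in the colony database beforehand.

1. **Assign groups by genotype.** Sorting by thymus size matters when Myc is switched on with doxycycline in already aging mice. There, only about a third regrow the organ despite similar reporter labeling, and pooling them dilutes the benefit. This line expresses Myc constitutively, so genotype is a sound basis for grouping.

2. **Breed the number given by your power calculation.** Add the normal allowance for losses. You need neither a tripled cohort nor an ultrasound screen, because there is no induced regrowth to select for.

3. **Match littermates by sex and process both genotypes together.** This keeps sex and staining day from being mistaken for effects of the transgene.

4. **Keep to the six-month date.** Constitutive Myc mice die by 9–12 months, so postponement puts the cohort at risk.

5. **Describe the result as an effect of preventing involution.** These animals have kept their thymic mass, which is a different claim from having recovered it.

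6. **Include every immunized animal under its genotype.** Enter the two groups in the database and proceed with vaccination.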